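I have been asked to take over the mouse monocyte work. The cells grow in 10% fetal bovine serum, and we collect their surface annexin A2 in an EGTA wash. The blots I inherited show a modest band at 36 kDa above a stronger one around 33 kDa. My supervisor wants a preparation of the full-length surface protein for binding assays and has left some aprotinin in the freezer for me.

Aprotinin would deal with plasmin, but I doubt that is my whole problem. In endothelial cultures, a chymotrypsin-like activity, probably supplied by serum, can make most of the 33 kDa form. Plasmin appears to cut about five residues away, so either enzyme can keep that region of the blot occupied when the other is blocked.

I will set up four conditions for 24 hours: no inhibitor, 30 µM freshly added chymostatin, 0.66 µM α2-antiplasmin, and both. The inhibitors belong in the culture medium from the outset, since adding them at elution cannot repair earlier cuts. I will probe the eluates with a C-terminal antibody, spreading out the 30–36 kDa range beside lysate from EGTA-stripped cells as my intact standard.

A lower band that merely shifts or sharpens points to a second protease still working. I want almost nothing under 36 kDa before scaling up. The evidence for the pair comes from one endothelial line, and plasmin may dominate in monocytes, so my own four lanes must decide.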